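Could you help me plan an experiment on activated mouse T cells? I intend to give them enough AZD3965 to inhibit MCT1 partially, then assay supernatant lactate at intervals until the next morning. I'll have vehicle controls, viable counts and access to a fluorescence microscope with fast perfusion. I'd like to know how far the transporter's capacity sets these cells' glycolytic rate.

Supernatant lactate has been both made and exported, so it cannot identify the limiting step alone. Glycolytic pancreatic cancer cultures maintain output under partial MCT blockade, perhaps because accumulating lactate restores efflux. Findings vary between laboratories, however, and lactate strongly slows glycolysis in mouse T cells, so test yours without assuming they will compensate.

Alongside each dose's time course, measure resting intracellular pH and permeability. For permeability, load cells with a pH dye and lactate, then abruptly withdraw lactate, keeping the drug present. Multiply the initial alkalinisation rate by intrinsic buffering capacity and divide by the product of internal proton and lactate concentrations. Repeat next morning, in case permeability has recovered.

If output stays down, check viable counts, acidification, which itself slows glycolysis, and the response to added L-lactate at matched pH.

Conclude in favour of export limitation if flux per cell falls in proportion to permeability at steady intracellular pH. If output holds while permeability remains low, report transport inhibition without glycolytic inhibition.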